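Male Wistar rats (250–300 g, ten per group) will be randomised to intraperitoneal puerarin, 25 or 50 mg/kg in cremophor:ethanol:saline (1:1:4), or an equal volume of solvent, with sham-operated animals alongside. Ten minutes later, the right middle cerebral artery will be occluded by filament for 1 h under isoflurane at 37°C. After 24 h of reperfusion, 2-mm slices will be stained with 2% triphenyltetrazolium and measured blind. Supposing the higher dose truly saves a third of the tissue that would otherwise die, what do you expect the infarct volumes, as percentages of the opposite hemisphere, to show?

Expect infarcts at 50 mg/kg to average about two-thirds of those in the solvent group. As rough figures, controls might lose 30–40% of a hemisphere and the high-dose group 20–27%, with shams near zero. The 25 mg/kg group will probably lie between the two, although its effect is not guaranteed.

An hour of filament occlusion usually kills much of the striatum and a variable amount of cortex, which appear pale against red viable tissue at 24 h. Cremophor and ethanol could shift infarct size somewhat, but every occluded group receives the same solvent at the same volume and time. Any shift is therefore shared, and the difference from controls still measures what puerarin adds. Only a near abolition of the infarct, or a specific interaction with the drug, would upset that comparison, and there is little reason to expect either.

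With a standard deviation of roughly 8–10 percentage points, ten rats per group give a reasonable chance of detecting the high-dose reduction of about 12 points, though individual values will overlap.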